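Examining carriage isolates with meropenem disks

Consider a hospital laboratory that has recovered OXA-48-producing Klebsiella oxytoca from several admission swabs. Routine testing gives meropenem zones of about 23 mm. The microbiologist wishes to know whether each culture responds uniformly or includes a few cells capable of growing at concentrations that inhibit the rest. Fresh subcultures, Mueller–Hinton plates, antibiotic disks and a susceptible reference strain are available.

The answer depends heavily on when the plates are last examined. Such cells can be slow to form colonies, and a laboratory that discards its plates the next morning may never see them.

1. Prepare lawns of the isolates and reference strain. Apply a 10 µg meropenem disk and, ideally, one combining 10 µg meropenem with 5 µg avibactam.
2. Following 18–20 hours at 37 °C, record diameters, inner colony counts and photographs. Assign susceptibility categories from these diameters alone. Colony-free zones remain undetermined for subpopulations.
3. Continue incubating every plate to 40 hours in total, then inspect it against its photograph.
4. Require a clear reference zone, which weighs against simple drug decay. Otherwise, repeat the test.
5. Classify discrete, same-species colonies at either examination as positive, stating the hour. Reserve screen-negative for zones clear at both.

Colonies confined to the plain meropenem zone implicate an avibactam-sensitive enzyme. Cells rarer than about one in 100,000 may go undetected. The procedure has had little validation, so confirmation requires population analysis profiling and prompt comparison of colony and parent minimum inhibitory concentrations.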